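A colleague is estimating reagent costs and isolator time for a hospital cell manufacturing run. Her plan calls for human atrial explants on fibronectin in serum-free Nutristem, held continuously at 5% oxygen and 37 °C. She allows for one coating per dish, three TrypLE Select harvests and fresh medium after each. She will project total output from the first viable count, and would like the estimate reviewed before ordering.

A single coating is being asked to serve three enzymatic harvests in a serum-free isolator culture. Under those conditions the first yield is normal, but refeeding alone leaves very little to collect afterward. Her projection would overstate output and understate cost per cell. Buying in more tissue would miss the point, because the explants can still be releasing cells. TrypLE most likely removes the fibronectin they need for attachment.

The estimate should include a recoat directly after the first collection. Operators apply 10 µg/mL fibronectin in saline for 30 minutes, replace it with complete serum-free medium and continue the culture. This gives a robust second harvest. Each milliliter of coating solution adds 10 µg of fibronectin to the order, and the isolator booking needs another half hour plus handling.

She should enter the second yield from actual counts, since the size of the gain isn't established. Recoating again before the third round is reasonable, though its benefit is unproven. Approve the order once it covers both recoats, with the third harvest left out of the committed output.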